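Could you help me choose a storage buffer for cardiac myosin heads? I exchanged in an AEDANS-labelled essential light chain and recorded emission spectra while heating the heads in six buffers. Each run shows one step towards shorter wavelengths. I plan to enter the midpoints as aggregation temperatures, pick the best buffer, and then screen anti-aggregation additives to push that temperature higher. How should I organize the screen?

First establish what you would be optimizing. AEDANS can emit further to the blue on a free essential light chain than on a bound one, so your step may well report release as the regulatory domain melts. An additive could keep the solution clear while the heads still fall apart.

In each buffer, record unheated spectra of the labelled chain alone and on the head, exciting at 365 nm. Calculate I450/I535. A higher ratio for the free chain means release predicts a blue step, whereas matching spectra mean release alone cannot explain it. Heat the free chain too, to check that it has no step of its own.

Next, repeat one run with an equal mass of αB-crystallin. If aggregation is delayed but the step stays put, aggregation is an unlikely cause. Confirm release by spinning cooled aliquots at 140,000 g for 20 minutes and looking on gels for soluble light chain without heavy chain.

If these checks agree, rank conditions by probable dissociation midpoint at one heating rate, and score aggregation separately by light scattering.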